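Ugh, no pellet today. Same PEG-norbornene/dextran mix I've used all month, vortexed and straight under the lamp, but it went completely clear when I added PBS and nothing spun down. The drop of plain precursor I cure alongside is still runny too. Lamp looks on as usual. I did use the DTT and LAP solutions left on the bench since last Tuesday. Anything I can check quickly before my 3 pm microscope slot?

My bet is the old DTT or LAP, so make both fresh from powder. The runny drop shows that the precursor never gelled, which clears your dextran and spin. DTT oxidizes over days at room temperature, leaving too few thiols to form a network, and is my first suspect. LAP comes next, especially if it sat in a clear tube in the light. A weak lamp or a pipetting slip is less likely.

You can check in about 20 minutes:

1. Make both stocks at your usual concentrations. For reference, 100 mM DTT is 15.4 mg/mL, and 2% LAP is 20 mg/mL. Make sure the LAP dissolves fully, and wrap it in foil.
2. Mix a little precursor with both fresh stocks, ticking off each volume, and cure a 20 µL drop as usual. If you can spare the PEG, cure two more alongside, one with only the DTT replaced and one with only the LAP replaced, to identify the culprit.
3. Poke the drops with a pipette tip. If the one with both fresh stocks has set, start the full batch straight away. Don't try to rescue the diluted one.
4. If it's still runny, check the lamp's distance, power setting and timer, since a visible glow says little about UV output. Use a radiometer if there's one handy, or try a drop under another 365 or 405 nm source. About 10 mW/cm² for two minutes should be plenty.
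5. If it fails under a second lamp too, recheck your thiol to norbornene calculation and dissolve fresh PEG-norbornene.

If time gets tight, one generous PBS dilution and one wash will do for a look at size and shape, and you can finish washing afterwards. If nothing has gelled by about 2 pm, image an earlier batch or swap slots.

Freeze the rest of today's stocks at −20 °C as single-use aliquots, with the LAP kept dark.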